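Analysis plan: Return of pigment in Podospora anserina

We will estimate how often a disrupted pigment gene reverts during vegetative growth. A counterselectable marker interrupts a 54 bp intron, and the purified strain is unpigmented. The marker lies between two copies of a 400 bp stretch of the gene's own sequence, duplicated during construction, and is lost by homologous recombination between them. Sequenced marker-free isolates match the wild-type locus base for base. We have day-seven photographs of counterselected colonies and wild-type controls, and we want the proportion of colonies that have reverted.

The usual analysis counts colonies matching wild-type colour, which can undercount excision when a loxP remains in a short intron and weakens the gene despite intact splice signals. Such designs are better placed just upstream of the start codon, although laboratories report mixed results and each locus needs checking. Our marker leaves the native sequence exactly restored, so there is no scar to act. We will therefore score against wild type, divide restored colonies by all colonies scored, report a binomial confidence interval and confirm a sample by routine PCR.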